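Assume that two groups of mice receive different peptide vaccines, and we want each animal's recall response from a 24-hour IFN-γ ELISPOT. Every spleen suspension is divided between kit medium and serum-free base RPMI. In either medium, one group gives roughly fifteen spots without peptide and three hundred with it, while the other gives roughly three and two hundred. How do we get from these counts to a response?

A no-peptide well counts B cells secreting without added antigen. A peptide well counts those plus R newly responding cells, so P = B + R, and R = P − B.

Interpretation becomes difficult when kit medium gives one group a large B, which can be mistaken for proof of activation in vivo and may include peptide-responsive cells. Here, the same suspensions give matching counts in both media, so the difference does not depend on kit medium. B is also small relative to P. Report B, calculate P − B for each mouse, and compare the vaccines.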